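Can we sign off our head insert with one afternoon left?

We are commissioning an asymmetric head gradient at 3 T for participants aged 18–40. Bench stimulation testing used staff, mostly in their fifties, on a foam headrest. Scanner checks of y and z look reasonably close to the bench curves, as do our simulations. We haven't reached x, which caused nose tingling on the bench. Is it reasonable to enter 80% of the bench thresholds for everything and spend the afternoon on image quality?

Spend it on x, and book more sessions. Your y and z checks cannot validate the axis that stimulates the face. Its scanner threshold could be only about two thirds of the bench value, which is below your proposed limit.

Your setup has both features that preferentially inflate x. Without imaging, heads may have sat too far out, adding roughly 20 mT/m for every centimeter. Your staff are also decades older than your participants, and x is particularly age-sensitive. These sizes are known from just one coil, so check yours:

1. Recruit 20–30 volunteers covering ages 18–40.
2. Use your actual RF coil at its deepest working position, and confirm the glabella's offset from isocenter on localizers.
3. Find first sensation at several rise times, noting its location. Repeat 2 and 4 cm footward.
4. Run logistic regression on amplitude, rise time, centered age and offset, and the interactions of those last two with rise time. Include people who never felt anything.

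Solve for 50% probability at the youngest age and deepest position, then set your limit beneath that amplitude.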